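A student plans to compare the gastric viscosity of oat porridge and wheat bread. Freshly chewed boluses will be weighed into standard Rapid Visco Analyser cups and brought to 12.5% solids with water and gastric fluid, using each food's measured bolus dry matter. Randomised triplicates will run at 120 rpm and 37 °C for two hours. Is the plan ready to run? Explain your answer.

The obvious concern is that porridge is wetter than bread, but adjustment by measured dry matter already deals with that.

What remains is that equal solids need not be equally dispersed. Each sample starts as a clump in thin liquid, inside a smooth container. A rotor can sweep such a clump along without mixing it, probably because there is no fixed obstacle to tear it on.

The bolus may therefore ride on the paddle and break down late, so that the torque says little about the digest as a whole. Whether viscosity would be overstated or understated has not been measured. The student could mistake unequal mixing for a real difference between porridge and bread.

The plan is not ready until the cups have baffles. The student should retain the standard paddle and mount three 1 × 1 × 50 mm plastic ribs vertically on the wall, equally spaced, reducing the gap to roughly 1 mm. A pilot should confirm free rotation and, by inspection, that no lump is riding, since a smooth trace cannot prove this. With readings taken every second, the final baseline gives a comparative viscosity. Transient spikes, probably from pieces caught at the ribs, should be retained as a qualitative account of breakdown.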